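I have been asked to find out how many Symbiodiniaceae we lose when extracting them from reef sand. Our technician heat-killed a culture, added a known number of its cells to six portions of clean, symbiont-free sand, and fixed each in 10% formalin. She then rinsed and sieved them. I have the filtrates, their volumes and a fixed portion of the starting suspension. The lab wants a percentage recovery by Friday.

Is counting by shape enough? It would fall short if I needed to know which cells were alive at fixation, since dead ones can look whole. Then I would use trypan blue with fixed controls, as it reportedly still separates the two after 10% formalin. But these cells were all killed beforehand, and I am only tracking where they went. I will count recognizable symbionts in a hemocytometer, using the same criteria for the starting suspension and the filtrates. Recovery is 100 times filtrate concentration times filtrate volume, divided by cells added.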